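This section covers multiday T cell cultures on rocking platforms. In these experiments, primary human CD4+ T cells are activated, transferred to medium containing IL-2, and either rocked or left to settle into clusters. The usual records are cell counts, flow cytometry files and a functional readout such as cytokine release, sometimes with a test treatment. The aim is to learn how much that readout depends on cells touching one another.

1. Plan for a lower activation baseline in rocked wells. CD25 and ICAM-1 can decline despite prior stimulation and IL-2, so a plain comparison may overstate what contact does.

2. Divide one activated batch per donor among matching plates at equal volume and density, because well shape also affects contact.

3. Keep untreated wells in both conditions. A static reference can conceal a real increase in rocked cells.

4. Measure both markers at the split, near 48 hours and at each readout. Record intensity on all live single cells, because cells can fade without turning negative.

5. Find log2(rocked / static) for each donor's untreated intensities. Negative values are expected, but evidence is limited and inconsistent across labs, so verify this in a pilot.

6. Express treatment responses as log2(treated / untreated) within each condition, so that each uses its own baseline.

7. Inspect clustering and viability to confirm that rocking separated the cells without killing them.

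8. If the markers decline, attribute differences jointly to agitation, contact and activation. Block LFA-1 in static wells to probe contact without motion.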